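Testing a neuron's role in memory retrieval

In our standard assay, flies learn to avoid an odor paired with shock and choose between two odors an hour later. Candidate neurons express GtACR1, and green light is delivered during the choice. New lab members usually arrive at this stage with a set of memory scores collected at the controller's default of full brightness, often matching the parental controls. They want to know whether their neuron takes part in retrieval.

1. Test 1, 5, 20 and 100 percent brightness before interpreting a null. This is the essential step, because a silencing effect present in weak light can be absent at maximum, however many flies you run. Extend the series if only an endpoint works.
2. Include parental controls at each brightness, and illuminate only the choice. Light alone can move the baseline.
3. Keep pulse frequency, duty cycle and duration fixed, and log them with irradiance at the fly. Percentages do not carry over between diffusers.
4. Compute experimental minus control means with confidence intervals, correct for multiple comparisons, and test the genotype-by-dose interaction. Significance at a single setting does not demonstrate dose dependence.
5. Measure walking speed, since poor movement invalidates memory scores.
6. Confirm effective settings with a fresh cross, because testing several invites chance findings.
7. Report all settings. Reserve "not required" for negligible effects throughout with verified inhibition, since failed silencing also gives a null.
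8. Start over for each driver and opsin. Evidence on disappearing effects is sparse, and no brightness is known to suit every neuron.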